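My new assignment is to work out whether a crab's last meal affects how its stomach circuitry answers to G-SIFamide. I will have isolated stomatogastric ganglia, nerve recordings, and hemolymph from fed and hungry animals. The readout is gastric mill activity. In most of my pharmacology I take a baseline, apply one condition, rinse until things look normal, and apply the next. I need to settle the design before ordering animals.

My usual routine assumes that rinsing resets the circuit. Here, one encounter with 1 μM peptide in hemolymph, or 10 μM in saline, removes most of the gastric mill response for hours. Swapping the order would just spread that loss across both conditions.

Could I test for recovery? The pyloric rhythm speeds up even in a desensitized ganglion, so that tells me nothing. Bracketing with 1 μM in saline would usually show no gastric mill rhythm at either end.

So I need enough animals for two randomized groups. Every ganglion gets one kind of hemolymph, alone for 15 minutes and then with peptide for 15 more. Anything afterward stays outside the comparison, although I can wash and repeat to see the carryover myself.

I will anchor scoring on inferior cardiac bursts lasting at least a second, with pyloric pauses and coordinated gastric firing, since lateral and dorsal gastric neurons need not alternate neatly. Each ganglion yields one rhythmic fraction. The feeding effect is less secure than the desensitization, so I should budget generously.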